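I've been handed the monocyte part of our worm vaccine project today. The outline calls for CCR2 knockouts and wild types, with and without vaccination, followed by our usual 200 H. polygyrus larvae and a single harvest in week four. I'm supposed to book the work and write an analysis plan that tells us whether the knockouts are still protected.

Who will still be alive in week four? The larvae tear back into the lumen at about days 7–9, and unvaccinated CCR2 knockouts can die then with bleeding into the gut. The vaccinated knockouts should live and clear their worms, but I could lose their control group, and the interaction test with it.

I can't predict our losses from the little that is known, so I'll try a few unvaccinated knockouts first. I need stopping criteria agreed with the vet and a rota covering days 6–10 for weight, colour, posture and faecal blood. Any casualty gets a necropsy.

If that goes badly, I'll harvest this group on day 5 or 6, alongside mice from the other arms. That gives me establishment and recruitment, although expulsion won't be visible yet.

My headline comparison will be vaccinated knockout against vaccinated wild type, as a burden difference with a confidence interval. Unvaccinated wild types will show that the larvae were infective. Survival goes in the same figure, and an empty group gets "unavailable", since zero would look like a cure.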